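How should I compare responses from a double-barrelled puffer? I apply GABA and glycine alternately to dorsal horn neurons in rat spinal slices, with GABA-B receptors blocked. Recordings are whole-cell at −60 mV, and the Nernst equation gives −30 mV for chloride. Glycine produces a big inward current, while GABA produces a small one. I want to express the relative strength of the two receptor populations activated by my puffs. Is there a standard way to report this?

A simple amplitude ratio could make the GABA-A population look much weaker than it is. It assumes equal driving forces, yet synaptic GABA-A and glycine currents in one dialysed neuron can reverse 10–15 mV apart and up to some 30 mV below the chloride prediction. That reaches your holding potential. The possible causes, including bicarbonate permeability, local chloride and imperfect dendritic clamp, apply to puffs too.

Build two current-voltage curves per neuron:

1. Deliver each agonist at randomized voltages between −105 and +15 mV, using brief, identical puffs and allowing recovery.
2. Subtract the baseline and average over a fixed early window.
3. Use V = command − junction potential − total current × uncompensated series resistance.
4. Fit splines and take both slopes at −60 mV as the conductances.
5. Report g_GABA/(g_GABA + g_gly), giving concentrations, puff duration and window.

Confirm each response's identity with gabazine or strychnine. Reports of this reversal gap are inconsistent, so compare your two zero crossings. If they coincide, your amplitude ratio will do.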